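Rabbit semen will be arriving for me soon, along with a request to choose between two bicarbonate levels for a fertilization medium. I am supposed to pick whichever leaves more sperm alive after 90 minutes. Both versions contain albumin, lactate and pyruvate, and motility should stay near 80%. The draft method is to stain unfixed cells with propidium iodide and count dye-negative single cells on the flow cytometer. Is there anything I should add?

What catches my eye is that the sperm will be swimming hard in an albumin-containing capacitation medium when stained. Highly motile stallion sperm in Hanks' solution with lactate, pyruvate and albumin give viability about 20–30 points below motility by this method. The likely reason is that live cells clump and get gated out. It is an open question for rabbits, but if it carries over, I could reject the better medium.

I will first measure motility and live-stained viability on a vigorous control in each medium, and look for clumps. Swimmers are alive, so viability clearly below motility means something is being miscounted. In that event, my first try will be the preparation that nearly closes the gap in stallions:

1. I dissolve one vial of LIVE/DEAD fixable red in 50 µL of DMSO. I add 1 µL to one million sperm in 1 mL of Dulbecco's phosphate-buffered saline (DPBS) with calcium and magnesium, for 30 minutes in darkness at room temperature.
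2. I fix in 2% paraformaldehyde, then wash by centrifugation in DPBS lacking calcium and magnesium, with 2 mg/mL bovine serum albumin.
3. I resuspend in 200 µL of 1% Triton X for 10 minutes and wash.
4. I take up the pellet in 133 µL of Accumax dissociation solution, allow 10 minutes, and add another 200 µL.
5. I acquire, count dim cells as membrane-intact, and compare with motility again.

A lingering gap will send me to the staining, instrument settings and motility count. If the original controls show no deficit but plenty of clumps, I will run both methods before choosing. With neither sign, I keep propidium iodide. If there is a deficit and the new preparation removes it, I will use that preparation for both bicarbonate levels.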